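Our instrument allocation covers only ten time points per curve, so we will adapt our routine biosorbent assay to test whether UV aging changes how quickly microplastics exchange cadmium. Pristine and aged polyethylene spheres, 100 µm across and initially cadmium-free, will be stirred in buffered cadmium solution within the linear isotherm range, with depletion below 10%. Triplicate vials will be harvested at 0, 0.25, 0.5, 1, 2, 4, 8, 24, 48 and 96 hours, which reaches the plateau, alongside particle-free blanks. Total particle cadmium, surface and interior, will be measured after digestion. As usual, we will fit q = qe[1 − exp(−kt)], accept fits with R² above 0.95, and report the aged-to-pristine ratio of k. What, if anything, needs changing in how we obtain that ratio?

The exposure design suits a rate comparison. Low depletion keeps the solution concentration nearly constant, and with a linear isotherm, greater capacity should scale the curve without in itself changing a first-order k. Blanks address vial losses, and reaching the plateau constrains qe. Ten points spread over these times are adequate for a model with few parameters.

The harder question is whether one k describes what digestion measures. Cadmium on the surface can equilibrate quickly, while cadmium entering a 100 µm polyethylene sphere must diffuse, and the assay sums the two. Diffusion alone is not a single exponential, although that error would largely cancel in the ratio if both curves had the same shape. UV aging gives reason to doubt that they will, because it adds oxygen-containing binding sites mainly near the surface and so can change the fast share of uptake.

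Suppose the slow component has a rate of 0.1 per hour in both materials, and aging merely adds an immediate component amounting to 15% of the total. The time to half uptake falls from 6.9 to 5.3 hours. A single exponential would then suggest exchange roughly 30% faster, although the slow rate had not changed at all. The R² criterion offers little protection, since a curve that rises and levels off can score around 0.95 while systematically missing the early points. The ratio could therefore confuse where cadmium binds with how quickly it moves.

I would keep the vials and schedule and change the fit. Model each curve as a fast surface term plus diffusion into a sphere, with three parameters: the surface amount, the interior amount and the rate constant π²D/r², where D is apparent diffusivity and r is radius. Check the residuals, especially at early times, and treat exchange completed within 15 minutes as unresolved. Report the aged-to-pristine ratio of that diffusion rate constant, with its confidence interval, and give the surface fractions separately.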